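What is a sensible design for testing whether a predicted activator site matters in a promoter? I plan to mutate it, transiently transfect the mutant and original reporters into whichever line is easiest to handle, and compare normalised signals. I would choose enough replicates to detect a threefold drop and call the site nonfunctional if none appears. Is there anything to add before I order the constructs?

Add a second cell type before you settle on threefold. The same mutation can be obvious in one host and nearly invisible in another. For an activating C/EBPβ site in HPV18 or HPV33, expect roughly a fourfold loss in HeLa and little or none in C33A. Your promoter need not follow that pattern, but a flat result in one line cannot establish that its site is nonfunctional.

Prefer comparison cells in which mutating a known activating site for your factor reduces the signal. Showing that overexpressed factor stimulates the promoter is no substitute, as that happens with HPV33 even in C33A.

Experience varies from one lab to the next, so see what your cultures do. Transfect both constructs into both hosts on about three separate occasions, with a known activating-site mutant and its parent if you have them. Work out the mutant-to-original ratio within each host.

If the easy line shows a loss, stay with it and base replication on that loss. If only the other host does, work there and report that the site's function depends on cell type.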